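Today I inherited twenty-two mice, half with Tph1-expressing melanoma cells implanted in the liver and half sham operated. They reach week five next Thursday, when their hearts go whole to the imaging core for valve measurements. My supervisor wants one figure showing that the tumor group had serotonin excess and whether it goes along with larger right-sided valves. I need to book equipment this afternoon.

I will book individual metabolic cages for the final 24 hours and HPLC time for unconjugated urinary serotonin, with creatinine assayed on each sample. My figure will show ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] against tricuspid and pulmonary volumes, colored by group.

Borrowing the clinic's 5-HIAA test could mislead me, because it can sit near baseline in mice whose valves are already thickening. Serotonin itself can separate the groups, and collecting urine leaves the hearts untouched. Reports from other groups conflict, so I will check by running 5-HIAA alongside as a secondary measure.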